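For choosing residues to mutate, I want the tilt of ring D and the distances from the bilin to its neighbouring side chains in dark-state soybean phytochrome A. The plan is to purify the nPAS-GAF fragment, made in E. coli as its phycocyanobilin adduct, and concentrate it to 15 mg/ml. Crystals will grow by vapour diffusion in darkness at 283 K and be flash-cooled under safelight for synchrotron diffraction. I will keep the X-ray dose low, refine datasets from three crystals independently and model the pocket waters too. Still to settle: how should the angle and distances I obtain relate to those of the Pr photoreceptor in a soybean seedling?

The crystal and the seedling differ in their chromophore, in the amount of protein surrounding it, and in the conditions of observation. Agreement among three crystals cannot cancel these differences, since all three share them.

The seedling uses phytochromobilin, which has a vinyl group at C18 of ring D where phycocyanobilin has an ethyl. To mislead the choice of residues, this substitution would have to reseat the ring or exchange its neighbours. However, the two groups are similar in size, and the thioether linkage, propionates, hydrogen-bonding groups and ZZZssa configuration are retained. Phycocyanobilin supports photoreversible plant phytochromes, and its blue shift of roughly 10 nm is explained by the shorter conjugation. Only small adjustments near C18 are likely.

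Truncation matters somewhat more. The fragment lacks the PHY tongue, and any missing or disordered N-terminal segment also leaves the pocket more open. This could alter outer waters and ease the twist of ring D. Nevertheless, the GAF domain supplies most of the bilin contacts, so its Pr arrangement should survive. A Pr-like absorption spectrum would support this, although contacts from absent segments will be missing from the candidate list.

Finally, X-rays can alter bilins even in cooled crystals. A low dose makes distortion large enough to change the neighbouring residues unlikely, and comparing early with late images would test for it.

The measured geometry should therefore be a good approximation to native Pr, with the same configuration, the same direction of ring D tilt and essentially the same GAF neighbours. As rough estimates, well-ordered contact distances should agree within a few tenths of an ångström and the tilt within 10 to 20 degrees. That is adequate for choosing mutations, with extra caution near C18 and the tongue-facing surface, and with a full-length model used to add tongue residues.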